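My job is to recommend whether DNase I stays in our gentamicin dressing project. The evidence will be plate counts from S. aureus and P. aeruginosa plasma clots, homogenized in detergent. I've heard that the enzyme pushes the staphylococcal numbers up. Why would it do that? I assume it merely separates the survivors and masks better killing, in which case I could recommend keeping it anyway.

The rise does happen, with gentamicin too, and DNase I does digest extracellular DNA and free single cells from staphylococcal clusters. Since a cluster plates as one colony, that is the likely explanation. My leap to masked killing is unproven, though. S. aureus might really fare better as Pseudomonas declines.

I'll run untreated, DNase-only, gentamicin-only and combined arms, totaling each species per biofilm with washed, released cells included. Subtracting the DNase-only increase could erase true growth, so I won't.

I'll also halve a washed, enzyme-free homogenate, add DNase I or buffer too briefly for growth, then inspect and plate both. Few clumps and similar counts in both would mean the increase is probably real. Stubborn clumps would call for stronger dispersal. Smaller clumps with more colonies would mean we undercount, and I'd try mild sonication on washed samples from every arm, checking that it spares single cells.

With clump sizes matched, I'll back DNase I against S. aureus if the combination beats gentamicin, and otherwise recommend dropping it for that purpose.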